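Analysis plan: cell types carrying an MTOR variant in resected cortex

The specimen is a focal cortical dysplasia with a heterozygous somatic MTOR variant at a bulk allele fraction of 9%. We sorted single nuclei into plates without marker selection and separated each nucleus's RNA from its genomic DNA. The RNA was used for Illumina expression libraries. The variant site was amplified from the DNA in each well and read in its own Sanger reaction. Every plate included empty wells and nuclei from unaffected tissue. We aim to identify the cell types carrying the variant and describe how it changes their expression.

Each genotype here comes from genomic DNA that was amplified and read separately for one nucleus. Mutants can be greatly overcalled when nanopore reads from pooled, barcoded cDNA are assigned by cell barcode alone, possibly because chimeras and tag errors create spurious molecules. Such data need a strict call set whose UMIs are confirmed in the short reads. Our genotyping involves neither a pool nor molecular tags, so we will use ordinary per-well calls.

1. We will inspect the controls on each plate and set aside plates with product in empty wells or variant signal in unaffected nuclei.

2. We will call a nucleus mutant when its trace shows a clear variant peak above background, and reference-only when a clean trace shows only the reference base. Failed or ambiguous traces will remain uncalled.

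3. We will assign cell types from expression without looking at genotypes, and remove poor libraries and likely doublets.

4. We will compare the mutant fraction with the 18% expected from doubling the bulk allele fraction. Allelic dropout will tend to lower it, and tissue sampling can move it either way.

5. We will report mutant and total genotyped counts for each cell type, with binomial confidence intervals. Types with few genotyped nuclei will be listed as unresolved.

6. We will retain any mutant microglia that pass the same checks. Labs disagree on whether this lineage carries the variant in cortical dysplasia, and DNA from individual nuclei is the appropriate evidence.

7. Within each carrier type, we will compare expression between mutant and reference-only nuclei, including plate as a covariate and correcting for multiple testing. Dropout leaves some carriers in the reference-only group, so differences may be understated.

The same set of genotypes will serve both the cell type analysis and the expression comparison.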